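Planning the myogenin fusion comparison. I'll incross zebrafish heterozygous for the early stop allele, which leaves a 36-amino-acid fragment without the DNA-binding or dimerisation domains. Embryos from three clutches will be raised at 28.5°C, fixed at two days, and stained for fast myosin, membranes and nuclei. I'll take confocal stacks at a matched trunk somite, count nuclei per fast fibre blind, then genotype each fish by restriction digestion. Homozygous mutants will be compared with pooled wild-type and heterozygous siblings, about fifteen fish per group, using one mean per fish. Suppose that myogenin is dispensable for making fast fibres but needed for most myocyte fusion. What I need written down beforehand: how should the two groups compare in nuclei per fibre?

Your control pool will be about two thirds heterozygotes, so it is worth asking whether half the gene dose could lower the baseline. A 36-amino-acid fragment that can neither dimerise nor bind DNA has no obvious way to interfere with the normal protein, and one working copy is likely to suffice. Even if heterozygotes fell from roughly three nuclei to two and a half, the pool would average about 2.7, still far above one. They would need nearly the full mutant phenotype to obscure the difference much, and your genotyping will let you see that.

The staining steps could also affect what counts as one fibre. Fixative shrinks tissue, detergent extracts membrane lipids, and mounting can compress the myotome, all of which could blur boundaries between thin mutant fibres. The nuclear dye will also label cells lying between fibres, while the myosin antibody may penetrate deep tissue unevenly. These effects could add the occasional nucleus to a mutant fibre, but would have to add one or two to nearly every fibre to erase the contrast. Following outlines through the stacks makes that unlikely, and the fast myosin stain excludes the normally mononucleate slow fibres.

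Finally, fixation crosslinks DNA and can weaken the genotyping PCR, while incomplete digestion can make a homozygote look heterozygous. A short amplicon and known-genotype digest controls cover this, and an occasional miscall would only narrow the gap slightly.

Write down that homozygous mutants should have markedly fewer nuclei per fast fibre than their pooled siblings. As rough estimates, expect mutant means of 1 to 1.5, with mostly mononucleate, fast-myosin-positive fibres and a few residual fusions, against about 2.5 to 3.5 in siblings. Fifteen fish per group should show that clearly.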